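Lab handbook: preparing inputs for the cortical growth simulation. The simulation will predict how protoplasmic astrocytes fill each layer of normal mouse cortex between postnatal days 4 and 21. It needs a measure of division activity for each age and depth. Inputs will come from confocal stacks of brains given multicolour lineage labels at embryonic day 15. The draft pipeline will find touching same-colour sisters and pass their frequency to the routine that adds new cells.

The touching sisters carry no date of birth, yet the pipeline treats them as newborn. These doublets hold about a fifth of labelled astrocytes from day 4 to day 21, although clone growth flattens after day 7. The simulation would add too many cells late and place too many deep.

1. Collect brains at days 4, 7 and 21, injecting EdU 24 hours before fixation. A common interval makes the ages comparable. Ki67 staining is an alternative for existing tissue.
2. Check EdU in a dividing tissue, such as intestine, from each animal, so that failed delivery is not mistaken for inactivity.
3. Calculate marker-positive labelled astrocytes divided by all labelled astrocytes, per animal and depth. Recent divisions lie mainly in upper layers, so pooling depths loses information the model needs.
4. Identify sisters by a shared colour combination present in under 2% of labelled astrocytes and a distance below 600 µm. Rarity limits chance matches.
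5. Record sisters closer than the mean nuclear size, about 6 µm, as doublets. State the threshold and use this output only to describe spatial arrangement.
6. Use the marker fractions to set relative division activity, and fit the overall scale to clone sizes at each age. A positive fraction is not itself a daily birth rate.

Is this sure to work? The markers do reveal age and depth differences that doublet counts miss, but they do not guarantee correct predictions of cell number. One EdU pulse misses some divisions, and a Ki67-negative cell gives no clue to when it last divided. EdU in two adjacent nuclei shows DNA replication without proving that there are two cells. Compare predictions with clone sizes from animals left out of the fit, and drive the simulation with the marker data.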